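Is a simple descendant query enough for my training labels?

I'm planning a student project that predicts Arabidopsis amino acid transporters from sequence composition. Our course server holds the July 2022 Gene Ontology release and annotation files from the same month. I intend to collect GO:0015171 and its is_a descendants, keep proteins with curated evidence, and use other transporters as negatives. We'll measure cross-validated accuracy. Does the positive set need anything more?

Best answer: Your query is fine for those files.

This kind of query goes wrong when a link between terms contradicts the class you have in mind. In release 2025-03-16, glutamate-gated ion channels (GO:0004970) sit beneath amino acid transmembrane transporter activity. That brings in Arabidopsis AtGLR3.3, which opens in response to glutamate but conducts inorganic ions. Curated evidence offers no protection, so users of that release must cut the branch out before assigning labels.

However, the link dates from 2023, and your ontology and annotations both come from July 2022. That route into the class does not exist in your data, so proceed in the ordinary way.

1. Load the July 2022 ontology and collect GO:0015171 together with all its is_a descendants.
2. Read the Arabidopsis annotations from the same month. Keep your chosen curated evidence codes and discard rows with a NOT qualifier, which deny the function.
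3. Label a protein positive if at least one remaining annotation matches your term set. Count each protein once.
4. Give the result the usual read-through. The contributing terms should describe an amino acid crossing a membrane, and a table of families should include familiar carriers such as the amino acid permeases. An uncommon domain is no reason in itself to discard a member.
5. Build the negatives from the other transporters, making sure that no positive appears among them.
6. Cross-validate with close homologues kept in the same fold, and fit any feature scaling on the training folds only.
7. Record the release date and evidence codes so that next year's students can reproduce the labels.

If the server is ever upgraded, look at the ancestry of GO:0004970 in the new release. For this project, use the full descendant set and start training.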